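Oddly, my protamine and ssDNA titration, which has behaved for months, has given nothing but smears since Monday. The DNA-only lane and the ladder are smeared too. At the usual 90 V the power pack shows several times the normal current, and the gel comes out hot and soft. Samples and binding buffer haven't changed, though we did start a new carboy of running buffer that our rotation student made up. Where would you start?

Start with the new carboy. Several times the normal current at the same voltage means the buffer is far too conductive, and the resulting heat would soften the gel and smear everything, ladder included.

- Most likely it is undiluted or underdiluted stock, such as 5× or 10× used straight, or 50× TAE diluted as though it were 10×. A correct dilution will fix that.
- Otherwise, the recipe may have gone wrong, with Tris-HCl used for Tris base, the pH adjusted with lots of acid or NaOH, or a salty stock picked up by mistake. That needs remaking. Standard TAE and TBE need no pH adjustment.

The quickest check is to compare its conductivity with that of trusted 1× buffer. Without a meter, fill the same tank to the same depth with each and briefly read the current at 90 V. Check the pH too (it should be about 8.3), and ask the student to walk you through the bottles and volumes used. Unless that reveals a simple dilution error, discard the batch.

For the next run, rinse the tank and make fresh 1× from a trusted stock. Cast a new gel with it too, since any poured from that carboy will carry the same problem. Cover the gel by 3 to 5 mm and run just the ladder and DNA alone before spending more samples.

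If the current is still high, check the buffer depth and try another lab's buffer and water, as your concentrate or water supply could be at fault. Meanwhile, put a note on the carboy so nobody else uses it, and plan to repeat the titrations run since Monday.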